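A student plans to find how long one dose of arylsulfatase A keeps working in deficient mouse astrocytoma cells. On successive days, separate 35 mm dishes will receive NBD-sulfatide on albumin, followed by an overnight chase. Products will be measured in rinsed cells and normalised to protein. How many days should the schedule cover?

Unequal cell numbers are the familiar concern, but normalising to protein allows for them.

Less obviously, the harvest recovers only what stays attached, so any signal that comes loose is scored as absent. Cultured intestine, for example, can appear unresponsive because its responding villi have dropped into the medium.

Here the cells stay put, but their fluorescent products are largely exported. Activity would sink below detection too soon, and the student would end the series early.

The schedule should come from a pilot that measures products in the chase medium. For each dish, mix 5 nmol of label in 1.5 µL methanol with 1.5 µL FuGENE HD. Delivering this anionic lipid like DNA gives three to four times the uptake from albumin. Allow 6 hours for loading and 18 for the chase, extract the medium on C18, and continue the series until its products approach untreated levels.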